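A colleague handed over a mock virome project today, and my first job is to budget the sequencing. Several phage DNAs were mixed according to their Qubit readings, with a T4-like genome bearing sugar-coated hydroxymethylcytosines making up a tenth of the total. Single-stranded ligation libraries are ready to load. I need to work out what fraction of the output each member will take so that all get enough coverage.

My instinct is to allow for the modified genome vanishing, but that happens with multiple displacement amplification. These libraries retain it reasonably well. Meanwhile, the dye probably reported a threefold low concentration, so I should expect between two and about three and a half times the intended share. For nominal fraction f, I calculate 3f/(3f + 1 − f), turning my tenth into a quarter. Everything else shrinks by a sixth and needs 20% more sequencing. Evidence beyond T4 is scant, so I'll check absorbance against Qubit on clean modified and ordinary stocks.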